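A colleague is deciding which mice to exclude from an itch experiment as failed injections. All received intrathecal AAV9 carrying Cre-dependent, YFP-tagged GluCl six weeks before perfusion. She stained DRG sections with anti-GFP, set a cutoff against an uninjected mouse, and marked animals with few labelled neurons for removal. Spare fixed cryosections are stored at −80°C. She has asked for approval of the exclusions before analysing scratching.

Recount the spare sections by amplified in situ hybridisation for the tag's mRNA before excluding any mouse. After this kind of delivery, GluCl protein can be too scarce for an antibody to separate expressing neurons from background. A successful injection could therefore be labelled a failure.

Confirm with a positive-control probe that the stored RNA is usable. Hybridise matching sections with a YFP-compatible probe and a negative-control probe, add a neuronal marker, and keep imaging constant. A neuron qualifies when its intensity is greater than the negative-probe mean plus two standard deviations. Calculate the qualifying fraction among roughly 300 or more neurons per mouse, then apply the exclusion rule blind to scratching.

The uninjected mouse says nothing about Cre-independent expression, so add Cre-negative animals given the same virus. Bear in mind also that mRNA demonstrates expression without proving silencing.

Her original counts may yet hold, since support for an antibody undercount is only qualitative. They can stand if the stained cells are clearly distinct and neighbouring hybridised sections give the same answer.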